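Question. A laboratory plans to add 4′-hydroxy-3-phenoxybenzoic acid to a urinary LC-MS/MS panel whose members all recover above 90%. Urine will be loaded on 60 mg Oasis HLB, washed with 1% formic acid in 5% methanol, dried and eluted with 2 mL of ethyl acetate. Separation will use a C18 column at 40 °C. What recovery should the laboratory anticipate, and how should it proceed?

Model answer. The method's record comes entirely from things it already handles well. When passage through a step depends on a property that varies among targets, one kind can nearly disappear while the others are unaffected. Automated outlining of leaf cells, for instance, can report shapes that are too small and round, probably because it misses or splits the large, lobed cells.

Here the cartridge does the selecting, and the phenolic acid is the awkward shape. Borrowing the panel's recovery would understate its concentration roughly tenfold.

That size is an empirical fact, resting on limited evidence: expect about 10% on HLB with these solvents, against nearly 100% on Bond Elut Plexa. HLB may grip the compound too firmly for ethyl acetate. Since polar neutrals can show the opposite preference, the laboratory should compare both sorbents across its panel before choosing spike levels. Each needs pooled urine blanks and triplicates spiked before and after extraction, with recovery calculated as 100 × the before area / the after area.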